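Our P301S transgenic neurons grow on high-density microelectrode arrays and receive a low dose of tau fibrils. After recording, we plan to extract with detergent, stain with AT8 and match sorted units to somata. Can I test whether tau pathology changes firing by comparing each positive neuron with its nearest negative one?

Extraction can hide widespread, seed-induced AT8 staining, so negative neighbours may also be affected, shrinking your difference. Compare their firing with that of unseeded P301S cultures.

Results are mixed across labs, so run a pilot. Fix seeded and unseeded cultures in detergent-free 4% paraformaldehyde, then permeabilise and stain. If AT8 separates them, classify recorded neurons blind without extraction, scoring diffuse or punctate signal above the unseeded baseline as a separate early-pathology class. If AT8 is high in both, as viral overexpression can cause, identify inclusions with MC1, pFTAA or extraction and drop that class.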